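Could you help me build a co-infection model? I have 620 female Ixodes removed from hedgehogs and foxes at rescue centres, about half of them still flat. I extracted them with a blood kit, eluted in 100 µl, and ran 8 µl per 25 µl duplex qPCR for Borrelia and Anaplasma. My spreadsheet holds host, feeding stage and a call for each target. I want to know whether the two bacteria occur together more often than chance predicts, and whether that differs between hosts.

Secure your negatives before fitting anything. Ticks taken from animals can yield inhibitory extracts, even when flat and column-purified. A target typically vanishes outright, with no warning Cq shift, and its partner may still amplify. Losing one target turns co-infections into single infections, while losing both can manufacture a positive association. Reports differ between laboratories, so find out whether your extracts are affected.

1. Choose 40–50 negative extracts covering both hosts and all feeding stages.
2. Add both targets to the master mix at 10,000 copies each per reaction. Run every extract at 2, 5 and 10 µl beside a spike-only control.
3. Tally missing curves separately for Borrelia and Anaplasma, and inspect Cq too. Accept only a volume with no failures. Expect about 2 µl, but go lower if needed.
4. Rerun every negative call in duplicate at that volume, including the negative target in singly positive ticks.

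Then regress Anaplasma status on Borrelia status, host, their interaction and feeding stage, using a logistic model that allows for ticks sharing an animal. Do not adjust the old calls by the spike failure rates, because selecting negatives enriches for inhibition.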